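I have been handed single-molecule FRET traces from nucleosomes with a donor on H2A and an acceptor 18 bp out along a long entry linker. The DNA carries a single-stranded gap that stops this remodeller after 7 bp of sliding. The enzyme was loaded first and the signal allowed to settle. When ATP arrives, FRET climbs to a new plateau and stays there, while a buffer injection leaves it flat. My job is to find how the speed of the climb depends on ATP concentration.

Can I treat this climb as sliding? I would hesitate if the acceptor had to enter the tightly wrapped core, where a dye may obstruct movement and let the DNA slip back. That would call for comparing labelled and unlabelled nucleosomes on a sliding gel. The evidence for obstruction is narrow and labs differ, so it needs checking on any construct that takes a dye that far.

Mine doesn't. The dye starts 18 bp out and travels 7 bp, leaving it 11 bp short of the core. Binding can also raise FRET, but that contribution is already in my settled baseline. I can do the ordinary kinetic analysis.

I'll select one donor labelling class and discard blinking and bleaching segments. For each molecule, I'll measure the time from leaving the enzyme-bound baseline to reaching the plateau, keeping the initial wait separate. Then I'll plot the reciprocal of the mean climb time against ATP concentration, fit a saturation curve if the data support one, and report it as the ATP dependence of sliding.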